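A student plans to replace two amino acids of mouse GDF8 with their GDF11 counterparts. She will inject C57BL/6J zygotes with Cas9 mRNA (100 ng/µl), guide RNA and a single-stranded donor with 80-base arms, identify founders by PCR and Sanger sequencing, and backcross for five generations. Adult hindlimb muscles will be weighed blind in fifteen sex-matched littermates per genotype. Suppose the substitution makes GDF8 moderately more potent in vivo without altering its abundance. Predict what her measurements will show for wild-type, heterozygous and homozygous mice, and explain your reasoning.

GDF8, or myostatin, restrains muscle growth, and muscle mass responds to its dose, as the intermediate enlargement of heterozygous null mice shows. A more potent ligand at unchanged abundance should push the other way, provided the editing does nothing else important.

The donor is the first thing I'd consider, because it can integrate elsewhere or form tandem copies at the target, which a short PCR can miss. Cas9 can also leave larger deletions. Five backcrosses should remove most unlinked changes, and littermate comparisons keep the remainder from tracking with genotype. A rearrangement at the locus would persist, but it would most likely impair GDF8 and enlarge the muscles, and your premise of normal abundance argues against it. Long-range PCR and a copy-number check on the chosen line would cover this.

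Cas9 mRNA can also keep acting after the first division, producing mosaic founders. That affects which allele is transmitted, but sequencing the first-generation offspring resolves it, and none of the weighed animals will be a mosaic founder.

I'd expect her to find the heaviest muscles in wild-type mice, intermediate weights in heterozygotes and the lightest in homozygotes, across the gastrocnemius, quadriceps and tibialis anterior. The reduction should be modest, as a rough guess 5 to 15% in homozygotes and about half that in heterozygotes, because the potency gain is moderate and endogenous inhibitors still restrain the ligand. With fifteen per genotype, the homozygous difference should be the clearer one, while heterozygotes may overlap considerably with wild type.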